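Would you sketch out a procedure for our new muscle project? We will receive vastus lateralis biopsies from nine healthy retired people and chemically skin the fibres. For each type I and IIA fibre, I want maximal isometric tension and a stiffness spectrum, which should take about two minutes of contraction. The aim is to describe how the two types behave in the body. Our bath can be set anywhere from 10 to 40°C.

Make the measurements at 37°C. Skinned type I and IIA fibres from this population withstand roughly three minutes of maximal isometric activation at that temperature when they have fixed ends, a cool first activation and only tiny length changes. The customary cool bath would leave you extrapolating to body temperature, while simply heating another protocol can make IIA fibres deteriorate.

1. Fix each fibre with glutaraldehyde at two points 1–2 mm apart, and clip it at those points.
2. Make activating solution containing 20 mM BES, 5 mM EGTA, 5 mM ATP, 5 mM phosphate, 15 mM creatine phosphate, creatine kinase, 1 mM dithiothreitol and 1 mM free magnesium. Adjust it to pCa 4.5, pH 7.0 and ionic strength 175 mEq.
3. Set sarcomere length to 2.65 µm.
4. At 15°C, pre-activate for 30 seconds in 0.5 mM EGTA at pCa 8. Activate, relax and reset the length.
5. Raise the bath to 37°C over 1–2 minutes and re-zero force.
6. Pre-activate, activate again and record plateau tension.
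7. Oscillate by 0.05% of fibre length at 3–200 Hz. A sweep takes about 40 seconds, and you can run up to four.
8. Read tension before and after every sweep. Exclude fibres that lose over 10% of their initial tension in that solution or give poor curve fits.
9. Identify each fibre's myosin heavy chain by SDS-PAGE.

Following the whole sequence matters most. Secure ends and small movements may protect the fibre by limiting mechanical damage, although the brief heating, the solution or skilled handling could count for more. The case for the cool activation comes from bench experience. Copying everything preserves whichever procedural feature helps.

Expect about 95% of fibres to be usable. Schedule three sweeps per fibre at 37°C, and mount one or two spares for every 20 you need of either type.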